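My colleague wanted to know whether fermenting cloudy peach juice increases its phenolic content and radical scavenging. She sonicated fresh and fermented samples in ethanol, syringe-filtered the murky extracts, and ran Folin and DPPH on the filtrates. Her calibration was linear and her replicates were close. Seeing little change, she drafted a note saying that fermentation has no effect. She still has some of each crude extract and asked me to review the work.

Move the filtration to the end of the reaction, just before reading. Her filter may have caught reactive material that sonication left on the pulp. Folin values can fall by a fifth or more this way, while DPPH may suffer much less. If fresh and fermented juice lose different shares, a real change can vanish. Neither close replicates nor a straight calibration would reveal this, and substituting a hard spin would still discard the pulp.

She should vortex the crude extracts, pipette them murky and allow full colour development. Each mixture then goes through 0.22 μm Nylon 66 and directly into the spectrophotometer, with starts staggered to equalise incubation. Standards and blanks need matching treatment. She should also compare reacted standards with and without filtration, since retained DPPH dye would mimic scavenging.

Little is known about how widely these losses occur, so she should repeat her original procedure alongside and compute 100 × (1 − original-order result/new-order result) for both juices. Until then, her note can claim only that the clarified fraction changed little.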